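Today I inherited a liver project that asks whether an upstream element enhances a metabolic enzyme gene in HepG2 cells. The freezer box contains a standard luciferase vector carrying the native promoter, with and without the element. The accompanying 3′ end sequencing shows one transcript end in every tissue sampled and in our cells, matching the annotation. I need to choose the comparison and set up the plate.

Luciferase output reflects both transcription and 3′ end processing. That matters for genes with alternative 3′UTRs, where an enhancer may improve cleavage at a weak proximal site and the vector's efficient SV40 site would hide the gain. This gene has a single transcript end, so there is no proximal alternative to favor, and the existing plasmids suit the question. I'll transfect equimolar amounts with a Renilla control, repeat on separate days, and divide normalized activity with the element by activity without it. I'll read that ratio as transcriptional enhancement.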